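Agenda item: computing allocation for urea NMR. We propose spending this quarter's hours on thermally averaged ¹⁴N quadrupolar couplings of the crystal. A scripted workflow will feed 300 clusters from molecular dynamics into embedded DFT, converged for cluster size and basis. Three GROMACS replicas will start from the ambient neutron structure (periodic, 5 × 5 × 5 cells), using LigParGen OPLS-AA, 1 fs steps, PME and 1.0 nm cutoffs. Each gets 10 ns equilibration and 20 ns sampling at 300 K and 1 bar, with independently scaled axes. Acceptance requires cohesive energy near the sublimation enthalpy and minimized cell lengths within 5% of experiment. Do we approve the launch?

The ¹⁴N coupling in urea depends strongly on hydrogen-bond geometry, so the DFT average can only be as good as the packing that the dynamics supplies. Five cells give about 2.8 by 2.8 by 2.35 nm, enough for a 1.0 nm cutoff while the cell keeps its shape. The time step is conservative, and 300 clusters should give adequate statistical precision.

Suppose both acceptance tests pass and three replicas return the same plausible coupling. Could I get that from the wrong crystal? I could. Minimization finds the nearest local minimum and can preserve the starting symmetry even when that structure is unstable at 300 K. Cohesive energy discriminates poorly, because different hydrogen-bonded packings can lie within a few kilojoules per mole. Urea's tetragonal structure is unusually open, with each oxygen accepting four hydrogen bonds, and generic LigParGen parameters were not fitted to preserve it. With independently scaled axes, the molecules could rotate and the cell deform during equilibration. All three replicas could then agree on the same rearranged solid, and convergence of cluster size and basis would not reveal it.

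If the couplings instead disagreed with experiment, I might blame the functional or missing quantum vibrations, or read a large shift from the static value as thermal averaging. A changed lattice could produce that outcome too. Neither result is interpretable until I know which structure was sampled, and neither acceptance criterion establishes that. Rearrangement is a risk rather than a certainty, but classical dynamics on 2,000 atoms is cheap beside the DFT and is already planned.

I would approve the molecular dynamics now and hold the DFT hours for one check: compare the equilibrated 300 K trajectories with the neutron structure, looking for equal a and b, cell lengths near experiment, carbonyls aligned along c and the original hydrogen-bond network. If all replicas retain that packing, release the 300 clusters. If they do not, switch to a force field that passes the same test before spending the allocation.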